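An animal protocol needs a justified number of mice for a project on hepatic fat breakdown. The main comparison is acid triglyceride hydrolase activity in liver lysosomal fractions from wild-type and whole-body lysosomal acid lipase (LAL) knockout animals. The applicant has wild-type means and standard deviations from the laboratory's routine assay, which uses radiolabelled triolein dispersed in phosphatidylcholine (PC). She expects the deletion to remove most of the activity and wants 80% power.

Each measured rate is the sum of fatty acid released by LAL and by other acid lipases. LAL needs negatively charged phospholipid to work fully, while the others do not. If the emulsion supports a fraction f of full LAL activity L, the genotype difference is:

Δ = fL + (other activity in wild type − other activity in knockout).

PC has no net charge, so f is small. The bracket may also be negative, through compensation or altered fraction composition. Knockouts can therefore read about the same as wild type. Because the required group size scales with 1/Δ², no practical number of mice rescues that design. The emulsion must be settled first.

1. Prepare 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. This is the substrate for LAL. Prepare a second with 45 µM PC as the only phospholipid, to favour the other lipases.
2. Sonicate the dried lipids in 100 mM sodium acetate, pH 4.5, and add 5% fatty-acid-free albumin. Incubate with an equal volume of sample containing 50 µg protein for one hour at 37 °C. Match detergent throughout, since Triton X-100 lowers activity.
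3. Verify lysosomal enrichment in both genotypes, because fatty liver fractionates poorly. Pilot both substrates on the same fractions with vehicle, 20 µM Lalistat 2 and 20 µM orlistat.
4. Calculate LAL activity as vehicle minus Lalistat, and report the remainder in absolute units. Lalistat should barely affect knockouts, orlistat should suppress both genotypes, and the charged emulsion should widen the gap.
5. Take Δ and SD from the charged emulsion and request about n = 16(SD/Δ)² + 1 mice per group. If Δ remains near zero, compare Lalistat-sensitive rates.

Evidence for near-equal totals is limited, so repeat the pilot whenever the model, diet or buffer changes.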